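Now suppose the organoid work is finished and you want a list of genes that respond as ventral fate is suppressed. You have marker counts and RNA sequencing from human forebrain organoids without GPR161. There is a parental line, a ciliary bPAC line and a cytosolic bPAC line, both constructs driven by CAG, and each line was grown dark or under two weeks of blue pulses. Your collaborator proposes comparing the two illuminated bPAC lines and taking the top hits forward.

Think about what that subtraction removes. It assumes the lit cytosolic tissue is still fully ventral. But weeks of raised cAMP can dorsalise this mutant whether the source is ciliary bPAC, cytosolic bPAC or forskolin. If both lines have shifted, the very genes you want will cancel, and your top hits may mostly be differences between clones.

So begin with the marker counts, and regard both lit lines as treated unless you have shown otherwise at this dose and duration. Check each dark line against the parent for leak. Then, for every gene, calculate lit minus dark log expression within each bPAC line, and subtract the same change in the parent to remove effects of light alone. Take your candidates from those corrected responses, especially ones shared by both constructs.

Only afterwards ask about location, using the construct-by-light interaction and its confidence interval. We have little evidence on whether the two sources are equally potent, so estimate that from your own data. And remember that a shared response may simply reflect changed cell proportions.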